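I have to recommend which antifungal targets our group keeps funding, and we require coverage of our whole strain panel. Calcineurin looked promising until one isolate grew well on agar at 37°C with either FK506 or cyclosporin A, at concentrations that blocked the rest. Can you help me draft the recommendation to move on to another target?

The usual approach treats two agreeing inhibitors as a verdict on the target, but both can inhibit incompletely in one isolate, despite having different binding partners and stopping its relatives. Expect deletion to be more damaging, unless off-target toxicity dominates.

Postpone the recommendation. Compare two independent calcineurin deletions with their untreated parent at 24°C and 37°C, in tolerant and sensitive backgrounds. Include triplicate shaken liquid cultures for up to 96 hours, because a mutant's advantage on agar may disappear there. Supporting evidence is limited, so base the funding decision on those measurements.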